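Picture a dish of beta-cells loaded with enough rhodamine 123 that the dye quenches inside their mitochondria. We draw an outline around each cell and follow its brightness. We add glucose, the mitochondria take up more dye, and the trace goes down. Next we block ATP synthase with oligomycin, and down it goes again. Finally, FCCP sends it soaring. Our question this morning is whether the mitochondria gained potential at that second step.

Most of you will say yes, so let us do some arithmetic. Suppose the mitochondria give 100 units of light and the cytosol gives 10. Halve the cytosolic dye, and the total is 105. Now leave the cytosol alone and dim the mitochondria by 5%. The total is 105 again. Oligomycin can cause that second kind of change, perhaps by altering mitochondrial structure. You can repeat it, normalize it and finish with a beautiful FCCP response, and still be wrong.

We need a place where we can watch cytosolic dye alone, and the nucleus gives us one.

Begin with 10 micrograms of dye per milliliter for thirty minutes at 37°C, followed by a wash. Choose optics that show the organelles, say a 60×, NA 1.4 objective with 0.2-micrometer pixels. Film the baseline, then glucose, then oligomycin, then one micromolar FCCP.

Now run a spatial high-pass filter, which keeps the fine mitochondrial threads and removes the smooth glow. Collapse that movie into one picture by keeping each pixel's maximum. Why? Mitochondria move, and this picture shows every place they visited. Draw your nuclear regions in the places they never reached. Everything else depends on getting those regions clean.

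Carry them back to the unfiltered movie, subtract the background, and divide by the starting level. Make sure FCCP drives them upward. Then put three curves together: the nucleus, the filtered mitochondria and the entire cell. When the nucleus falls, you may infer hyperpolarization. When it sits still while the others fall, you may not. And when your images cannot resolve it, you must leave the question open.

Remember the limits. We know this artifact from insulinoma lines, so check those three curves yourself in primary cells, some of which really do respond. Even a clean nuclear trace is semiquantitative. For confirmation and for millivolts, turn to calibrated TMRM at a nonquenching concentration.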